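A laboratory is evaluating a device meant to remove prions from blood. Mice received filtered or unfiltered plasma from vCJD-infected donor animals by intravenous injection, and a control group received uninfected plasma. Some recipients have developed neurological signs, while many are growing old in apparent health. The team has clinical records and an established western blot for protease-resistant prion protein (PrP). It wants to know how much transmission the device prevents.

**1. How is such an experiment usually scored, and what goes wrong?**

Usually, only mice with protease-resistant PrP in brain or spleen are counted. After intravenous blood exposure, however, deposits may be detectable only by spinal cord immunohistochemistry, even in healthy-looking old mice. Sick mice can also carry transmissible disease without any detectable abnormal PrP. These forms are relatively commoner with plasma than with buffy coat, so a device that changes the presentation can appear to prevent infection.

**2. What should the team do with each mouse?**

Record limb and tail weakness, then sample every animal, including survivors and age-matched controls. Take brain with brainstem, spleen and, above all, the entire cord with dorsal roots. Fix half the brain and spleen and freeze the rest. Fix cervical, thoracic and lumbar cord, freezing only short intervening pieces, since lesions can be segmental and cord blots negative.

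Run proteinase K blots on brain and spleen. Whatever they show, immunostain all fixed tissues, for example with SAF-32, after validating pretreatment on positive and aged negative cord. Score spongiform change and neuronal vacuolation blind on haematoxylin and eosin sections, by brain region and cord level, with thresholds from aged controls.

**3. How do these findings become an efficacy estimate?**

Resistant PrP or specific deposits anywhere mean infection, with spinal-only and symptom-free cases listed separately. Unexplained signs or above-threshold lesions without PrP mean suspected atypical disease. Exclude other causes and, if necessary, bioassay frozen tissue, because negative PMCA or RT-QuIC cannot clear these mice. "No infection detected" requires absence of signs, lesions and abnormal PrP. Otherwise negative mice without cord histology are indeterminate.

Calculate 1 − (filtered attack rate ÷ unfiltered attack rate), with confidence intervals, for blot-positive, all infected, and infected plus suspected mice. Shrinking protection suggests atypical breakthrough. Evidence for these forms is limited, so let this comparison show whether they matter here.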